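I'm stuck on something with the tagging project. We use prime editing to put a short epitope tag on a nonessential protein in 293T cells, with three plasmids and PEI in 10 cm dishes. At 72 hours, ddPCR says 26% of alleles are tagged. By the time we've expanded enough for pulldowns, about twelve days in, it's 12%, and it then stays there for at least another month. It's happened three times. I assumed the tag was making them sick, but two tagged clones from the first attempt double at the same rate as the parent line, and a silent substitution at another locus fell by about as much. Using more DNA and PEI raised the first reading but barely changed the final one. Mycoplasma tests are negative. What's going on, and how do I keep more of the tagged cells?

Most likely, the transfection itself is holding back your edited cells. Those that take up the most plasmid and PEI edit best, but probably also stall or die, so untransfected neighbors outgrow them until the plasmid is gone. That fits the plateau, healthy clones, silent control and poor return on extra DNA.

I'd remove the competition. Include a fluorescent marker, ideally on the editor plasmid, and sort at 48 to 72 hours, favoring moderately bright cells. Alternatively, include puromycin resistance and select for two days, starting at 24 hours, with about 1 to 2 µg/mL (check a kill curve). Try half your original DNA and PEI too, and change the medium by the next morning. A gentler reagent can also reduce the loss. Judge each change by tagged yield at day 12.

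The early reading may also be inflated by unresolved edits on just one strand, or by pegRNA plasmid if your assay can amplify it. Run a plasmid-only control, and keep at least one primer outside the pegRNA-encoded sequence.

To distinguish these, grow dim, medium and bright fractions separately, counting cells and measuring editing on days 3, 7 and 12. Slow growth in the highly edited fractions supports competition, while falling editing despite normal growth points to the early measurement.

If enrichment disappoints, retransfect the recovered pool or combine several validated clones. You could also integrate the editor and guides on a selectable piggyBac transposon and excise it after editing. Drive that editor with CAG, since CMV can perform poorly once integrated. Your two existing clones could supply pulldowns now, with the parent line as the control.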